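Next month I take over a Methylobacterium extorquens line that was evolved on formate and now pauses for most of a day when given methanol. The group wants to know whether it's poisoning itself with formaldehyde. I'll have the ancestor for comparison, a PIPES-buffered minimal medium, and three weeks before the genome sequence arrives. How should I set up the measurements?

Self-poisoning is a claim about the dose inside the producer. It would be easiest to measure what the producer discharges, but discharge increases for two separate reasons: more has piled up, or less is being kept back. Only the first implies a higher dose.

Evolution on formate could have changed either formaldehyde disposal or retention. If it's retention, spent medium would give me a convincing false yes, and I'd search the genome for the wrong sort of mutation. In this organism, a strain can lag and shed several times the usual formaldehyde, yet stay alive with an ordinary internal pool. I have to measure that pool and survival together.

Paused cultures won't make biomass for me, so I'll begin at OD600 0.2, with 100 mL per flask. Every three hours I'll record OD, plate dilutions, and spin 5 mL of each strain at 16,000 × g. All the liquid comes off for Nash and formate assays. I'll bead-beat the cells in a little Tris-saline, noting the volume, and clear the debris. Then 50 µL of lysate sits with 50 µL of 34 mM Purpald for 20 minutes, before I add periodate and read at 550 nm. After correcting for cell volume, I'll favour poisoning only if the line exceeds its ancestor internally while its colony counts drop.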